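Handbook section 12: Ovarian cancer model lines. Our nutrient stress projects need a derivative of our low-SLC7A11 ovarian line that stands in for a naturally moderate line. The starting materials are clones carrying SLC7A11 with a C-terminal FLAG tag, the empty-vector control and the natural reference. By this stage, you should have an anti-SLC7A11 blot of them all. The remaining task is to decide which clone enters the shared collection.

1. Retain clones with bands well above the reference. An equal band usually means lower activity in engineered cells, even at moderate expression. Competition with other transporters for SLC3A2 probably keeps some added protein off the surface.
2. Seed clones, control and reference in 12-well plates, and keep them unstressed. Peroxide raises uptake, while glutamate depletion lowers it.
3. Add medium containing 5 µM cystine and 0.04 µCi of [14C]cystine per well. Wash, lyse and count after an incubation within the linear range, so that counts reflect rate. Include erastin wells to verify specificity.
4. Divide background-corrected counts per cell by the control's value. Moderate lines typically reach two- to fivefold, but our reference sets the target.
5. Deposit the clone that matches the reference's uptake, and write that value on the vial. This is the deciding test, and an overly strong band is no reason for rejection.
6. Compare its peroxide response with the reference's, since glucose starvation distinguishes activity levels poorly.
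7. Recalibrate for each new construct. Evidence for the shortfall is limited to a few tagged lines, and its size is unknown.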